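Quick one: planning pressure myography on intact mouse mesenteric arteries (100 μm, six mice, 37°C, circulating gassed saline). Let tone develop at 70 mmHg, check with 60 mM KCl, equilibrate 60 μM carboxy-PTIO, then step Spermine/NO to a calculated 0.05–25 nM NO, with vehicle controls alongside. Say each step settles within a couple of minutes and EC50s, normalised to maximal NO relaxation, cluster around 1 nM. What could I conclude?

We have a donor releasing NO steadily and a scavenger removing it, so each step should give a plateau set by their balance. Could we exhaust the scavenger? With an NO lifetime of roughly a second, holding 1 nM uses only around 0.1 μM carboxy-PTIO per minute. The top step uses a few μM per minute, so lingering there would let NO drift upward, but short steps leave the EC50 region well buffered.

Next, does the muscle see what we calculate? NO diffuses several tens of micrometres in that lifetime, and our wall is only about 10 to 20 μm thick. Tissue consumption may lower the concentration somewhat, but an order-of-magnitude error is unlikely. The intact endothelium could also add its own NO, although an amount that swamped our additions would leave little NO-sensitive tone to relax. A NOS inhibitor would quantify that contribution.

With stable vehicle controls, we can conclude that these pressurised arteries relax half-maximally at about 1 nM calculated bath NO, consistent with sensitive signalling through soluble guanylyl cyclase. This is the potency of added NO in the whole vessel, and it doesn't measure receptor affinity. Because we normalised, we should report the maximal percentage reversal of tone separately.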